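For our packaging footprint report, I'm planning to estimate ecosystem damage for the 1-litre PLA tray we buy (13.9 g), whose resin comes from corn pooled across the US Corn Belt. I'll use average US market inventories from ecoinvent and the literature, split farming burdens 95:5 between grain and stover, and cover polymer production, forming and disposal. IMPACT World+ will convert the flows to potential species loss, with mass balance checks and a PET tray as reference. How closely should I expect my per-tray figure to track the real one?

The detail I notice is that your corn is pooled across the Corn Belt. Yield, irrigation and fertiliser use differ between farms, so I'd wonder whether average inventories could misrepresent your feedstock. That would matter if the resin came from one unusual district, or if you were ranking crops grown under different conditions. But pooling averages out those differences, and the Corn Belt supplies most US corn, so the US market average is a good match for what you buy.

As a rough check, 13.9 g of PLA needs about 20 to 25 g of corn. At around a kilogram per square metre, that is about 0.02 square metres of cropland for a season. A 10% error in average yield would shift the land term by about 10%, and assigning all the farming burden to grain would raise that burden by only about 5%.

So expect a representative estimate for your average tray, with the main material and energy flows probably right to within a few tens of percent. The conversion to species loss is much less precise, as it is for any product, because IMPACT World+ models potential damage and its factors can be uncertain by an order of magnitude. Go ahead as planned, and report the result to one or two significant figures as potential ecosystem damage per tray, alongside PET calculated with the same boundaries.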